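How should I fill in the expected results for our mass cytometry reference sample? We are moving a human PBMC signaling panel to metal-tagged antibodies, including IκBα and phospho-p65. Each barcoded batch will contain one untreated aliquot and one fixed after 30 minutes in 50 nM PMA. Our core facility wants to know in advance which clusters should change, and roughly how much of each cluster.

Early NF-κB signaling in lymphocytes needs no ionomycin, whichever instrument detects it, because protein kinase C can activate IκB kinase. Enter "essentially all" for both T and B clusters, with IκBα falling and phospho-p65 rising against the untreated aliquot. Borrowing "partial T cell response" from cytokine assays would let bad batches through. For monocytes, enter "no robust change" and add an aliquot with 100 ng/mL ultrapure LPS. The supporting evidence is limited and fluorescence-based, so establish shift sizes with your metal conjugates before fixing cutoffs.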